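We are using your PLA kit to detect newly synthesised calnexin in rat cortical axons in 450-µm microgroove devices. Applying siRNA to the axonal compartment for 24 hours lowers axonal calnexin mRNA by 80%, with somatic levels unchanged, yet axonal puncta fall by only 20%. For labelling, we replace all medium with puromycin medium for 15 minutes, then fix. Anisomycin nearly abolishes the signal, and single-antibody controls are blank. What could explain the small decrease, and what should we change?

The first thing I'd change is the labelling. Replacing all the medium exposes the somata to puromycin and removes fluidic isolation. Somata still have their calnexin mRNA, and fast transport can cover 450 µm within 15 minutes, so some puncta may represent imported protein that axonal siRNA cannot reduce. Apply puromycin only to the axons, at about 2 µM for five minutes, keep the somatic side 50 µL fuller, and fix promptly. Image the somata too. They should be virtually blank, or isolation has failed.

The other strong candidate is existing calnexin. It is a long-lived chaperone that binds nascent glycoproteins, so it can give PLA signal with other puromycylated chains even after its own mRNA is depleted. Both explanations would pass your anisomycin and single-antibody controls. An N-terminal antibody improves detection of truncated calnexin chains, although it still recognises the mature protein.

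To distinguish them, compare control and calnexin siRNA under your current labelling, axon-only labelling, and labelling just after removing the somata, using the same dose and pulse length throughout. If the decrease grows towards 80% in the latter two, somatic contribution was responsible. If it stays near 20% without somata, suspect existing calnexin. In sister devices, label only the somata, keeping the axonal side fuller. Axonal puncta above the anisomycin background then measure crossover directly. Dilute the primaries if puncta merge, because saturation also compresses differences.

Should the signal persist, switch to a tagged reporter carrying calnexin's UTRs, such as photoconvertible Dendra2, in severed axons. The remaining mRNA may also be translated more efficiently, so the two decreases need not match exactly.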